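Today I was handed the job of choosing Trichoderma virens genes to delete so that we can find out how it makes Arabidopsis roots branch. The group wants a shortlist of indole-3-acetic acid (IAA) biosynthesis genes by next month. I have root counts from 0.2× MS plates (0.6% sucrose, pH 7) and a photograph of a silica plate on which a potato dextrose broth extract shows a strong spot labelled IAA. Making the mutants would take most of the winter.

IAA output depends on the medium, and a recognised producer may make none that is detectable in dilute MS, even with excess tryptophan, while still promoting lateral roots on it. My photograph only speaks for broth. I could spend the winter deleting a pathway that is idle on our plates.

So the comparison of media comes first. I will grow the wild type for 48 hours in broth and in our plate recipe without agar. Then I will divide each mycelium between fresh medium with 10 mM tryptophan and fresh medium without, for 48 hours more. I need uninoculated flasks for background, and IAA-spiked medium so that I can recognise a failed extraction.

I will take 30 mL of each filtrate to pH 3, extract in the dark with 15 mL ethyl acetate, dry it down and dissolve it in 50 µL. Of that, 5 µL goes on silica beside indole standards, developed in hexane, ethyl acetate, isopropanol and acetic acid at 40:20:5:1. Staining takes van Urk and Salkowski reagents at 1:3, then seven minutes at 90°C.

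What will I count? In MS this species can make something that runs with IAA but stains differently and fades with tryptophan. I therefore want the right position, the right colour and a rise with tryptophan. A tube Salkowski reading would not help, as other indoles react.

Even a convincing spot may be inactive, so I will give DR5::GUS seedlings each extract for 24 hours and compare leaf and root staining against solvent and IAA. Live fungus is no shortcut, since it can lower the signal in primary root tips while increasing branching.

If the MS extracts pass, the shortlist has a basis. If only broth passes, I will postpone it and try divided plates for volatiles, controlling for carbon dioxide. I would also request mass spectrometry of co-cultures, because trace or root-induced IAA would still be possible.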